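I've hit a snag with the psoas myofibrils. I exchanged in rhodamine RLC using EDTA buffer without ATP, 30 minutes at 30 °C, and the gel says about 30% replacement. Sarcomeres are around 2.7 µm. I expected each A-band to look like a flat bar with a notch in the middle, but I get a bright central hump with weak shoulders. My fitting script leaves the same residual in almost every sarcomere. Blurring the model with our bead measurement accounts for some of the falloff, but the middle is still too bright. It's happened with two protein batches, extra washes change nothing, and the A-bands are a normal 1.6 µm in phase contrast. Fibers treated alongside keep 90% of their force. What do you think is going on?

My best bet is that the exchange really is concentrated toward the middle of the A-band, because you did it in rigor. Incoming RLC probably reaches the free central heads (the P-zone) more easily than the actin-bound heads in the crowded overlap lattice. At 2.7 µm, with thin filaments about 1.1 µm long, the region without overlap is roughly 0.5 µm wide. Preferential labeling there would give a hump with weak shoulders, and blur could hide the narrow bare zone. Your gel only reports the average, and good force doesn't imply uniform labeling.

This bias may not hold in every preparation, so check it in yours. The quickest test is to exchange at different sarcomere lengths, say 2.3, 2.7 and 3.1 µm, setting the length in relaxed bundles before inducing rigor and making myofibrils. If overlap is responsible, the hump should nearly vanish at the shortest length and widen to about 0.9 µm at the longest. You can start with your existing images by plotting hump width against sarcomere length.

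If the width stays fixed, consider an intrinsic difference along the thick filament, such as the C-zone, which extends about 0.5 µm either side of the M-line. The other candidate is probe orientation, since attached and free heads can differ in brightness under polarized excitation. That would also track overlap, so image the same myofibrils in relaxing solution and rotate the polarization. An orientation effect should change, whereas uneven incorporation will persist.

For more even labeling, try exchanging at full overlap, around 2.2 to 2.3 µm, then relax and stretch to your working length. Total replacement may fall, so recheck the gel. Longer or repeated exchange can fill in the shoulders, but restore troponin C and recheck force.

If you keep the present preparation, fit separate central and overlap amplitudes plus the bare zone, all blurred with your bead measurement. Read head conformation from intensity-normalized polarization, which should be much less sensitive to uneven labeling. Confirm that by fitting orientation with both uniform and fitted label densities. Bear in mind that the heads generating force probably carry less than 30% label, so the 90% force may understate the probe's effect.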